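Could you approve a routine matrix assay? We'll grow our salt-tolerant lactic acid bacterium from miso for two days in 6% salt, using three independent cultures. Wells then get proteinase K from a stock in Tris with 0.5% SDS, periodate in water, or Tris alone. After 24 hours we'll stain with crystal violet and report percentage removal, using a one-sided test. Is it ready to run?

Replication is the usual weakness, but your three independent cultures cover that. What holds me back is that the analysis lets the signal move only one way, although the treatments chemically remodel the thing being stained. Whatever survives such a treatment may take up dye differently, so damage can register as a gain. Your reagents cut surface proteins and sugars, and if the wells darken, your test will file a real change under "no effect". You could also finish without having touched the polymer that holds the cells down.

Protease and periodate can both raise crystal violet staining in an established biofilm like yours, possibly by opening up a layer that remains stuck to the plastic. Extracellular DNA may be the structural component, even after two days, so add a DNase I treatment. It can go straight into the spent medium, where it can lower staining despite 6% salt.

Give each reagent a cell-free blank and a control containing its complete buffer. For the protease that includes the SDS, which can itself bind crystal violet. Photograph the stained wells before extraction, looking for wider coverage. Then replace percentage removal with R = (treated absorbance − its blank) / (buffer control absorbance − its blank), and test in both directions. Keep parallel wells for attached cell counts, to interpret any R above one. With those changes, go ahead.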